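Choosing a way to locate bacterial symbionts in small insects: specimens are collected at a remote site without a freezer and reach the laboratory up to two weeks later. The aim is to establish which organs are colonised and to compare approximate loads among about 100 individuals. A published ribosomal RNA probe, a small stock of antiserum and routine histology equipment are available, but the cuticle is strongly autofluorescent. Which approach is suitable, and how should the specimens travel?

Use fluorescence in situ hybridisation with the published probe to identify colonised organs, and qPCR to compare loads. Save the antiserum for confirmation.

Puncture specimens for imaging or remove their legs, fix overnight in Carnoy's solution, and transport in absolute ethanol at ambient temperature. If field fixation is impractical, acetone preserves them well. Put separate individuals for qPCR straight into 95% ethanol or stronger.

Bleach with 6% hydrogen peroxide in ethanol for several days to weeks, and use a far-red label. Examine 10 to 20 whole mounts or paraffin sections, with nonsense probe and no-probe controls. If autofluorescence persists, use chromogenic detection on sections.

For the 100 individuals, normalise a single-copy symbiont gene to a host gene, since probe brightness also reflects bacterial activity. Trial the preservation before travelling.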